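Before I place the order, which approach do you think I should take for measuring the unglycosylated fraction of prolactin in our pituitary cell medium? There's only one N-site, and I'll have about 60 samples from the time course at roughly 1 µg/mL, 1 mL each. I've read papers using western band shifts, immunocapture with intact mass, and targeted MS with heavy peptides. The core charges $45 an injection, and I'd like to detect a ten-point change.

I'd use a fluorescent western for all 60 samples and check about six by immunocapture and intact mass. Prolactin suits a band shift because its two forms resolve at roughly 23 and 25 kDa, and their ratio within a lane cancels loading error. The MS check would cost $270 in injections, against $2,700 for the full set.

Load 10 to 15 µL of medium, giving 10 to 15 ng, on a reducing 15% gel and transfer to 0.2 µm low-fluorescence PVDF. Order a polyclonal antibody against your species of prolactin, a near-infrared secondary, PNGase F and some bacterially expressed, untagged prolactin as an unglycosylated standard. Report the lower band divided by the sum of both, running samples in duplicate with the same pooled medium on every gel.

Pilot this before committing the time course. A dilution series will establish the linear range. PNGase F should collapse the upper band into the lower without changing the total signal, showing that the antibody sees both forms about equally. Then run the pool on three separate blots, aiming for a standard deviation of three percentage points or less. If variation between cultures, including assay error, is about three points, three or four independent cultures per condition should detect a ten-point change. At five points, you'll need about six.

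Switch to intact mass throughout if the bands overlap, precision is inadequate or you also want glycoform identities. Your 1 µg per sample should be enough, although capture and ionisation can both favour one form, so expect better agreement on changes than on absolute percentages. Targeted MS after PNGase F, with heavy standards for the unmodified and deamidated peptides, is best when absolute occupancy matters, but takes more development than this question needs.

If your medium contains serum, include an unconditioned medium lane to check for cross-reactivity and watch for albumin distorting the lanes. Freeze a separate 100 µL for blots so the remainder stays untouched for MS.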